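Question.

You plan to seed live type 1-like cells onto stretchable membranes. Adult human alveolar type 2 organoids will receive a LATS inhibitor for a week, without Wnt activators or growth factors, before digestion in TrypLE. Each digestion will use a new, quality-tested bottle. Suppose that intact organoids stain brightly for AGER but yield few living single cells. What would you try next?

Model answer. Exhausted enzyme is the usual suspect, but new, tested bottles make that unlikely.

The plan applies two pressures towards one outcome, with no milder comparison. Useful output often peaks at moderate pressure, beyond which the product is poorly formed. In tooth enamel repair, a highly supersaturated solution lays down disordered mineral where slower artificial saliva allows aligned crystals, probably because uncontrolled precipitation swamps guided growth.

Bright staining, like abundant mineral, can conceal an unusable product. Withdrawal plus LATS inhibition can produce vacuolated organoids that resist intact dissociation, although nobody knows why. Harsher digestion would risk destroying the remaining cells.

I would change the medium, since AGER induction is known not to require withdrawal. After ten days of expansion, I would add the inhibitor, starting with 10 µM TRULI, to complete expansion medium for seven days. I would digest at 37°C, pipetting and inspecting every four minutes for up to thirty. The culture will be mixed and its type 1-like cells largely transitional, so I would count live AGER-positive singlets per dome before seeding.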